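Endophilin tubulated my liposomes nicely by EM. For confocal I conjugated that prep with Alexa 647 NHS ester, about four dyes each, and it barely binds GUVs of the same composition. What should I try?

You've probably overlabelled it. NHS esters modify the lysines and N-terminal helix that endophilin uses to bind acidic lipids, and Alexa 647 adds negative charge.

- Relabel fresh protein at about 0.3 to 0.5 dyes per monomer and remove free dye. Better still, use maleimide on a single cysteine away from the membrane-binding surfaces, or a C-terminal GFP fusion. Start at 1 µM total, 10 to 20% labelled.
- Labelling can also cause aggregation, so spin hard and recheck the concentration.
- Endophilin prefers curved membranes, so GUVs may need more protein, more PS or less salt.

To tell these apart, cosediment labelled and unlabelled protein separately with your EM liposomes, including lipid-free controls to reveal aggregates. If only unlabelled binds, change the labelling. If both bind, adjust the GUV conditions.

The effects of cysteine dyes and GFP vary too, so run this check on any new probe before mixing it with unlabelled protein, which can hide its defects.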